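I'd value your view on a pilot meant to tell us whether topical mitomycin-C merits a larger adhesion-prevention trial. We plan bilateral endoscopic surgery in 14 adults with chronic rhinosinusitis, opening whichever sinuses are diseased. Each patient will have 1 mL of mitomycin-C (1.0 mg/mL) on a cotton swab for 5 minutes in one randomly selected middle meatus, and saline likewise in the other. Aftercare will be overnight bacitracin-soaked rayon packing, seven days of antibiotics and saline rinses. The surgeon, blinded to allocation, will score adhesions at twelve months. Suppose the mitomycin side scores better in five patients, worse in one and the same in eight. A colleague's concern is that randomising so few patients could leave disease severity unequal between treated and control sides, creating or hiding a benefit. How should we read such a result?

Healing mucosa on the two sides of one nose experiences the same inflammatory tendency, antibiotics and rinsing, so your paired design removes much of the variation your colleague fears. Sides can still differ in disease and surgical extent, but to explain this result those differences would have to favour mitomycin in several patients. Randomisation makes that a matter of chance, which the paired test already allows for.

Could the drug reach the control side? Treated fibroblasts take it up during the five minutes and acquire DNA crosslinks that restrain proliferation well after packing and rinsing begin. Cells across the septum should encounter only diluted traces, so substantial masking is unlikely. Adhesions form over the following weeks and generally persist to twelve months unless divided, so record any divisions.

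I would read the result as encouraging but inconclusive. Five of six untied pairs favour mitomycin, giving a two-sided sign-test p of about 0.22, and the net advantage of four patients in fourteen is very imprecise. Report baseline severity and surgical extent by side, but possible imbalance does not invalidate the design. The pilot reasonably supports a larger paired trial, sized for a smaller benefit and many ties, without establishing efficacy.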